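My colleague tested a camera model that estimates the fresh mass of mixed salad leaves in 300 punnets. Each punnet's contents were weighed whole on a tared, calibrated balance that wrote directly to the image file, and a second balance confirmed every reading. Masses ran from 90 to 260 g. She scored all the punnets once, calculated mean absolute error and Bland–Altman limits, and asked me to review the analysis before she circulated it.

Her analysis can go ahead. When references are summed from recorded ingredient weights, a few gross entry mistakes can inflate the average error and greatly widen agreement limits, so one audits the ingredients and reports original and corrected scores. Her references, though, are direct weighings, captured electronically, independently confirmed and all plausible. No ingredient entry could have corrupted them, and there is no corrected version to make. With d as prediction minus weighed mass, she should report mean(|d|) and mean(d) ± 1.96 × SD(d) as planned, keeping every punnet.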